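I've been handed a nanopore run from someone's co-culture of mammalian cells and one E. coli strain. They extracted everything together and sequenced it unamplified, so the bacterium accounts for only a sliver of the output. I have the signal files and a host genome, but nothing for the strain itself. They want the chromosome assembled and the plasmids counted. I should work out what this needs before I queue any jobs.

My reflex is to subtract the host and assemble what's left, but "unaligned" doesn't mean "bacterial". Stray host repeats could give me phantom plasmids and a messy graph. I need positive evidence, and Dam supplies it, provided this strain isn't a dam mutant. Mammals lack that adenine mark, and calling it takes no bacterial reference.

So I'll call 6mA from the signal and assemble only unaligned reads showing at least three confident Dam-site calls, no fewer than half methylated. That cutoff is unproven, so I'll make sure it rejects host reads, and I'll run an unfiltered assembly alongside.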